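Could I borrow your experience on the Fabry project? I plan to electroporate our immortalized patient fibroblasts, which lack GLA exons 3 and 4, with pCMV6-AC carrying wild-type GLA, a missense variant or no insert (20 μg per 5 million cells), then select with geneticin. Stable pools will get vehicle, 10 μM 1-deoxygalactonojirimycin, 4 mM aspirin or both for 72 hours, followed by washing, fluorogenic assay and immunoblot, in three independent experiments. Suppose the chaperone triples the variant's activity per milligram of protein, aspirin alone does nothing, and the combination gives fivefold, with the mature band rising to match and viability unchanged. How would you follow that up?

Aspirin does nothing alone but takes the chaperone's effect from threefold to fivefold, roughly a further 1.7-fold gain. The mature band rises with it, which suggests that more enzyme is reaching or surviving in the lysosome. Your deletion background also means that the activity above empty vector belongs to the variant.

I do wonder about the CMV promoter, since overexpression can strain folding and quality control. But all four treatments use the same stable pool, so they start with the same load, and the threefold chaperone response shows that the variant is still limited by stability. If aspirin simply drove the promoter harder, it should raise activity on its own too. Expression level might alter the exact fold changes, but it is an unlikely source of the extra gain, so I would accept the potentiation.

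That leaves how useful it is and how it works. Aspirin at 4 mM is well above ordinary therapeutic exposure, so I would titrate it downward against several chaperone concentrations, expressing activity as a percentage of wild type. A washout time course with immunoblots would show whether the mature enzyme persists longer, and sodium salicylate would test whether acetylation is needed.

I would run that dose matrix first, then take the lowest effective combination into fibroblasts from a patient carrying a responsive variant and measure whether it clears more Gb3 than the chaperone alone.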